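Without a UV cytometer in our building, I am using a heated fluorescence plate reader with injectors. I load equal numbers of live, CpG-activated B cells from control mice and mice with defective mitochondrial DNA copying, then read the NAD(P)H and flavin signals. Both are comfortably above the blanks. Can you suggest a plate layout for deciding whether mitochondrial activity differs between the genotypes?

Lay out eight conditions in replicate: both genotypes, resting and activated, each with and without glucose. Match viable cell numbers and subset composition, include medium and drug blanks, and allow 45–60 minutes of equilibration at a steady temperature.

Calculate FAD/(NAD(P)H+FAD) after blank subtraction, keeping the separate signals. Do not rank the wells on that number. Although a freshly added inhibitor pushes it down, a longstanding replication defect can push it up, because activated mutants may have scarcely more NAD(P)H than resting cells.

Your key measurement uses the injector. Deliver oligomycin, titrating near 10 µM, and record until NAD(P)H stops changing. Respiring cells brighten, so an unresponsive well with a high starting ratio suggests impairment. Next inject about 5 µM FCCP, which should reverse the control response. In separate starved wells, add 10 mM glucose and look for rising NAD(P)H, showing that the cells can still use fuel.

Experience with the reversed baseline is mixed across groups. Check it in your cells with an oxygen consumption assay before drawing a conclusion.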